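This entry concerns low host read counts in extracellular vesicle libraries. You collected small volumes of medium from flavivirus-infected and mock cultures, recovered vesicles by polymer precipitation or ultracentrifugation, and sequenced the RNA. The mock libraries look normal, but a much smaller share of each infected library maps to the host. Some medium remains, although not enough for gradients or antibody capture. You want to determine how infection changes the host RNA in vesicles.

The likely cause is that virions were collected with the vesicles. Filtering out viral reads will neither restore depth nor reveal which host RNAs travelled with virions.

The remedy is to apply heat and RNase together before precipitation. Virions are disrupted at a temperature that vesicles tolerate better, so their RNA becomes digestible while vesicle cargo stays enclosed. Both parts are essential. RNase cannot enter intact virions, and heat alone leaves residual viral RNA even when infectivity is gone.

Process every sample this way, including mocks, or handling effects will look like infection effects.

1. Clarify the medium for 1 hour at 5,000 × g and 4°C.
2. Add RNase A to 1 U/mL. Leave out detergent, which would open the vesicles.
3. Heat for 1 hour at 56°C.
4. Remove denatured serum protein at 3,000 × g for 15 minutes at 4°C.
5. Precipitate the supernatant with ExoQuick-TC according to its instructions.
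6. Drain the pellet thoroughly and lyse it directly in strong denaturant to disable leftover RNase.

Try this first on spare medium, divided into untreated, heat-only and fully treated portions. Run plaque assays and viral RT-PCR on the pellets. Both tests should be positive without treatment and negative after full treatment. Keep your usual containment until inactivation is confirmed.

To confirm vesicle survival, look for intact particles of roughly 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Also compare several host RNAs by RT-qPCR in treated and untreated mocks, allowing for some loss of external RNA.

Support is limited to West Nile virus in A549 medium, and selective cargo loss remains possible. Repeat the pilot for other flaviviruses or higher titres, and do not assume success with heat-stable or non-enveloped viruses. The product is a mixture of vesicles whose proteins may have lost activity, and it cannot show whether untreated vesicles carry viral RNA.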